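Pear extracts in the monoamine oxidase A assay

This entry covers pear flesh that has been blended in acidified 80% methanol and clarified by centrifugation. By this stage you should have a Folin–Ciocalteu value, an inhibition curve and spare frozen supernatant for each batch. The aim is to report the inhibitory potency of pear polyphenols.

1. Check extract from 20–35 mg of flesh by reducing 15% SDS-PAGE with Coomassie. Comparable apple extracts retain thaumatin-like protein, running near 33 kDa. Pear needs its own check.

2. Separate any protein by non-denaturing gel filtration, because apple's protein fraction inhibits this enzyme and crude curves can overcredit polyphenols. Collect well beyond one column volume, since polyphenols stick.

3. Confirm that the polyphenol pools lack protein bands, and remeasure phenolics, because recovery varies.

4. Assay crude extract, protein and pools against matched buffers to locate the activity.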